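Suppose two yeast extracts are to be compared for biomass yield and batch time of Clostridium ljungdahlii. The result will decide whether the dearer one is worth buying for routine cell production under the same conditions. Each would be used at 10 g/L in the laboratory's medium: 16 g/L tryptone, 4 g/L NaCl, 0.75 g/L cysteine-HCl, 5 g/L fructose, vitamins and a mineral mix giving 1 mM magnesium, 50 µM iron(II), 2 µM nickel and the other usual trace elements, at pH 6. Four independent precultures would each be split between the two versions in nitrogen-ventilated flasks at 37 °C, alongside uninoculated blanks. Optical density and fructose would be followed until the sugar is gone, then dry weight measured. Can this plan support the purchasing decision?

A comparison like this works if the cultures can respond to the extract and the test represents the intended use. One way it could mislead you is if the dearer extract merely supplied a missing mineral that you could add cheaply. But 1 mM magnesium is about 24 mg/L, against a need of a few milligrams for the gram or so of cells expected per liter. Iron, nickel and the other trace elements needed by an acetogen are supplied too, as are vitamins, so there is no evident gap of that kind.

Nitrogen ventilation deserves a thought, because C. ljungdahlii disposes of electrons from fructose by refixing carbon dioxide, and ventilation removes some of it. That could lower yield or slow growth relative to a closed bottle. Acid is a related concern, since 28 mM fructose could give up to about 80 mM acetate, and the pH will fall despite buffering by the peptides. These would matter if you were extrapolating to gas-fed or pH-controlled reactors. You will be producing cells under the same conditions, though, so both belong in the test, and your fructose curves would reveal any slowing or stall.

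The tryptone might mask differences between the extracts, and the fixed sugar supply might bring both to similar final weights. That would still be a useful answer, because an advantage that disappears in your medium is not worth paying for. An advantage in speed would remain visible in the time courses.

As for measurement, the blanks account for differences in extract color, and dry weight checks that optical density reflects biomass. Splitting each preculture keeps inoculum history from favoring either extract. Four pairs may miss a very small gain, but should show a large, consistent one of the sort that would justify a premium.

Yes, the plan can support the purchase decision. Run it as described, and buy the dearer extract only if its gain in yield or batch time repays the extra cost.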